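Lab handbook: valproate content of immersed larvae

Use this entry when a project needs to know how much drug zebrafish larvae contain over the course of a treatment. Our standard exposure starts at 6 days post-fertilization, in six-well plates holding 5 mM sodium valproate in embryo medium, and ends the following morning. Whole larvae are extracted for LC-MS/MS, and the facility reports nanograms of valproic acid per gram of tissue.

Drug levels inside a larva can fall while the bath stays constant. The liver and kidneys already work, and the usual curve, C(t) = Css × (1 − exp(−kt)), holds only if uptake and elimination constants stay fixed. Plan for valproate in a ratio near 1 : 3 : 1 at 5 min, 1 h and 18 h, at just 1–3% of the bath. Evidence is limited and laboratories disagree, so confirm this in your first run.

1. Collect at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h. The peak time is unknown, and a morning sample alone may miss most of the exposure.
2. Pool at least six larvae per sample and repeat on three days, to capture variation between batches.
3. Wash each pool for 15 seconds in 1% bovine serum albumin, and include larvae that were only dipped and washed. Carryover of 1% of larval volume can equal the true signal.
4. Calibrate in larval matrix for 5–500 µM in tissue, because the final sample may be as dilute as the first. Extract concentration equals tissue concentration × pooled mass / extract volume.
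5. Divide ng/g by the molecular weight, 144.2, to obtain µM for comparison with the bath. This assumes a density of 1 g/mL.
6. Plot before fitting, and use a plateau model only if the points level off, since it cannot describe a decline.
7. If levels drop, assay the final bath, check its pH, score larval health and look for metabolites. Metabolism is an unproven explanation, and toxicity may contribute.
8. Measure drug effects at the sampling times, because effects can persist as levels fall, and whole-body values do not establish brain exposure.
9. Pilot any new dose, age, medium or compound. Weaker baths can give higher fractional uptake, and lipophilic compounds need standards extending above the bath concentration.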